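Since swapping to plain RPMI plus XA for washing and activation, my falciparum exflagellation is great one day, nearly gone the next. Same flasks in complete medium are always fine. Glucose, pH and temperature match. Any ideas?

My first suspect is losing the serum. Without it, exflagellation can be erratic even with plenty of glucose, apparently because another serum component is needed. Standardise the washes and add human serum to both wash and activation media. If you're minimising serum, 0.1% (10 µL per 10 mL) can be enough, but check with your batch.

Take XA out of the washes too. With it present, brief cooling during a spin can trigger activation early, so you miss the peak. Wash at 37°C, then add 100 µM XA from a fresh aliquot only when you cool the cells.

To separate these, split one flask and wash with or without XA, each with or without serum throughout. Activate all four with XA and count at 10, 15 and 20 minutes beside your complete-medium control. Repeat on three cultures, since one good day proves little.

If all four are poor, try more serum, replace the XA and check that the RPMI contains bicarbonate, which matters even at matched pH. Meanwhile, use complete medium for anything important.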